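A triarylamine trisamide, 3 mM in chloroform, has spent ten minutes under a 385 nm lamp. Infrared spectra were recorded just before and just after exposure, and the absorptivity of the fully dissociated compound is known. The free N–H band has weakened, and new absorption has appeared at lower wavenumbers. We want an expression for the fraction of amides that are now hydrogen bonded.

Free N–H absorbance disappears by two routes. Bonding removes a fraction b, and photo-oxidation removes a further fraction m. For total concentration c, path ℓ and integrated absorptivity ε, the band area is A = cℓε(1 − b − m). Hence 1 − A/(cℓε) = b + m, which is only an upper bound on b.

You cannot substitute the radical fraction for m, because each radical cation can affect several molecules, apparently through mixed-valence association. These species absorb near 3200 and 1566 cm⁻¹, so red-shifted bands do not prove assembly either. Report b ≤ 1 − A/(cℓε).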